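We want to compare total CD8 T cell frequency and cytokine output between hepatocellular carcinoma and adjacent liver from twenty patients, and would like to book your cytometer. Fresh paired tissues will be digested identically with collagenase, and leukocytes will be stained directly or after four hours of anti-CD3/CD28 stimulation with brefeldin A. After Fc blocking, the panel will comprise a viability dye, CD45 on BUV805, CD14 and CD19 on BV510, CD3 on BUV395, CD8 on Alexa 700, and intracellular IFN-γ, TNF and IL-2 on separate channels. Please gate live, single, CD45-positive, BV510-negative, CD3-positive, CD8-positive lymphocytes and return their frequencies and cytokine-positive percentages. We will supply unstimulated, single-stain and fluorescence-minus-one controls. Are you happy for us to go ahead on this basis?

The target is total CD8 T cells, so I need to know whether anything removes them unequally from the two tissues. Could digestion do that? Collagenase can clip surface markers, and fibrotic tissue releases cells less readily. However, CD3 and CD8 generally survive collagenase, and identical processing of paired samples is reasonable for comparing frequencies among recovered leukocytes.

Would stimulation hide cells? Anti-CD3 lowers surface CD3, but the cells usually remain distinguishable, and unstimulated samples will reveal the shift. Four hours with brefeldin A suits all three cytokines, while the single-stain and fluorescence-minus-one controls cover spillover. I see no obstacle there.

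Is everything in the BV510 channel really unwanted? That assumes CD8 T cells never carry CD14, which is a fair approximation in blood. In human liver, however, some resident CD8 T cells acquire CD14 from neighbouring myeloid cells, though reports of their frequency vary between labs. They are genuine single T cells, with an activated phenotype and a distinct cytokine profile, including strong responses to receptor stimulation. The BV510-negative gate would discard them before CD3 was examined.

Would pairing cancel that loss? Only if it were equal on both sides, and tumour and adjacent liver differ in their myeloid and stromal surroundings. Suppose a tenth of liver CD8 cells carried CD14, and 60% of those made IL-2 against 20% of the rest. The true figure would be 24%, but I would return 20%. If the tumour lost few cells, that bias could create or conceal a difference, and twenty patients would simply repeat it. With CD19 sharing the channel, I could not cleanly identify the excluded population afterwards.

I am happy to take the booking with a revised panel, because I am fairly sure the present gate risks biasing both readouts, although I cannot say by how much. Please move CD14 to its own channel and retain CD14-positive cells within the CD3-positive, CD8-positive total. Check those events against lymphocyte scatter and pulse width so that T cell and monocyte doublets are not counted with them.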